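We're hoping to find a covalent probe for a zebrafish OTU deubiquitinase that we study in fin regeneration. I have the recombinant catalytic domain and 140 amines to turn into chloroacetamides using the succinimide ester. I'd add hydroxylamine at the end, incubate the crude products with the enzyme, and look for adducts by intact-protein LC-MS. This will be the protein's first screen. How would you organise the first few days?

Start by letting this protein decide whether you use hydroxylamine. Some recombinant OTU enzymes lose their MS signal with quenched libraries while their relatives keep it, a pattern noticed during screening and not established by controlled comparison. Treat your zebrafish domain's tolerance as unknown, whatever its closest relative does.

Prepare three samples: protein with DMSO, protein with a quenched reagent blank, and protein with an unquenched reagent blank. The blanks are your coupling mixture without the library amine, diluted as the library will be. Use 0.5 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl for 24 hours at 4 °C, then compare absolute protein signal in one run.

If only the unquenched blank matches DMSO, screen unquenched with reagent-only wells, since leftover ester can acylate protein amines. If neither matches, purify the products. If the quenched blank matches, keep your plan. Then screen all 140 in the format selected, discard multiple labellers, and confirm the strongest remaining hits as purified compounds.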